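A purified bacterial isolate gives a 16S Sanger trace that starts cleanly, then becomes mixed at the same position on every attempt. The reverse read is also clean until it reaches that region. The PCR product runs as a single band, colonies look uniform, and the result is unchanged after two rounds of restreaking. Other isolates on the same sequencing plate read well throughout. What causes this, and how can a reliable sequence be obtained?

The isolate almost certainly carries several 16S copies that differ by a small insertion or deletion. Reads stay in step until that site and then overlap, from either direction. The size difference is invisible on a gel, and restreaking cannot separate copies within one genome.

For identification, trim both reads to their clean portions and join them if they meet, or separate the overlapping traces with a tool such as Indigo. For a definitive sequence, clone the product and sequence eight to twelve clones, reporting each variant seen more than once. Long-read genome sequencing will resolve every copy.

The main alternative is polymerase slippage, recognisable by a long run of one base just before the mixing starts. In that case, amplify with a proofreading enzyme and sequence cloned plasmid directly.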